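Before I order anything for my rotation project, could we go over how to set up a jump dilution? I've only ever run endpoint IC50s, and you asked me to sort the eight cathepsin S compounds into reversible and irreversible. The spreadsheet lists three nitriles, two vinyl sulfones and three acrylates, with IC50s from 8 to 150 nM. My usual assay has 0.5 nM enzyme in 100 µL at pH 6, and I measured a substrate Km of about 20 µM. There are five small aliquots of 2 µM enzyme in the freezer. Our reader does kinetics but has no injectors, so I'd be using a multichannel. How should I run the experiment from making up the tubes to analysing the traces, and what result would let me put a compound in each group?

You'll load concentrated enzyme with inhibitor, dilute 100-fold and watch for activity returning. A multichannel is fine, and one aliquot should cover a run.

Activate the enzyme in assay buffer with fresh DTT. Make 20 µL mixtures containing 50 nM enzyme and compound at 10 times IC50, with a 150 nM minimum to keep inhibitor in excess. Include matched DMSO and 1 µM E-64, your irreversible control. Incubate in capped PCR strips and sample at about 1 and 12 hours, since acrylates can inhibit within minutes yet need hours to become irreversible.

Each time, place 1 µL in triplicate wells, add 99 µL of 100 µM substrate, mix and read every 30 seconds for an hour. High substrate discourages rebinding. Include enzyme-free blanks and enzyme from the equally aged DMSO tube with each compound at its diluted concentration, which shows what full recovery looks like. Fresh enzyme would exaggerate inactivation. Check beforehand that the DMSO trace stays linear and enough activity survives 12 hours, shortening the wait if necessary.

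Subtract blanks and divide each late slope by its full recovery control. Above about 80% at both times, or with clear upward curvature and similar recovery at both, call it reversible. Below 10% with no curvature at both, call it irreversible on that timescale. Recovery falling towards zero by 12 hours provisionally means slow irreversible inactivation, which intact protein MS can help confirm. A straight intermediate trace usually means incomplete labelling, so add time points. Always report the preincubation time.

Expect the nitriles to recover, although they bind covalently, and the vinyl sulfones and probably the acrylates to stay inhibited, at least after the long preincubation. Very slow dissociation also looks flat, so check any surprises by desalting and reassaying several hours later alongside the DMSO control.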